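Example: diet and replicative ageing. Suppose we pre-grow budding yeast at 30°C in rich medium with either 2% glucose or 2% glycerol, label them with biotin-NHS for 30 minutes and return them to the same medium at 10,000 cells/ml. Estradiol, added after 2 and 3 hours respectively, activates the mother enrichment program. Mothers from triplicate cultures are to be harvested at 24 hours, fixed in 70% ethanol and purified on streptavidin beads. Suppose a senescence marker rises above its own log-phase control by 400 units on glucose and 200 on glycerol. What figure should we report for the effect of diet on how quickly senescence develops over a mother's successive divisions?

We cannot report a per-division effect from these data. The marker rose half as much on glycerol in 24 hours, but that does not show that senescence develops half as quickly with replicative age.

Yeast must respire glycerol and divide considerably more slowly on it, taking roughly three hours per cycle against about an hour and a half on glucose. Mothers might therefore complete around 8 and 16 divisions respectively. On those rough figures, both gain 25 units per division, so the age gap alone could explain the entire result. Subtracting log-phase controls corrects the starting level, and delaying estradiol by an hour does nothing to equalise the divisions completed.

We should stain bud scars with fluorescent wheat germ agglutinin and harvest at several times, extending the glycerol cultures until the age ranges overlap. Since the marker may rise mainly late in life, we should compare it at matched scar counts instead of simply dividing by mean age. Any difference remaining between those curves is the dietary effect to report.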